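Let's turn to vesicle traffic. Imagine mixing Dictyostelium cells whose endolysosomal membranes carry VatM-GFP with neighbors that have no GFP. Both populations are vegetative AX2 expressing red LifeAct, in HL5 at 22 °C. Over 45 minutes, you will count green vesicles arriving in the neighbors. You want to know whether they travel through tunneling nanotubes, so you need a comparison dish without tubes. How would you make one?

Use 50 µM cytochalasin D, which takes tubes below detection. If you chose 10 µM latrunculin B, you'd get over ten times more tubes, an increase that mostly fades after washout. First check by live brightfield that cytochalasin D clears your cells' tubes, even alongside latrunculin B. Whether cells stay healthy is an open question, so watch for shape and movement returning after washout. And remember, the drug can affect engulfment and motility, so fewer arriving vesicles won't prove a tube route. If clearance and recovery both hold, make this your comparison dish.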